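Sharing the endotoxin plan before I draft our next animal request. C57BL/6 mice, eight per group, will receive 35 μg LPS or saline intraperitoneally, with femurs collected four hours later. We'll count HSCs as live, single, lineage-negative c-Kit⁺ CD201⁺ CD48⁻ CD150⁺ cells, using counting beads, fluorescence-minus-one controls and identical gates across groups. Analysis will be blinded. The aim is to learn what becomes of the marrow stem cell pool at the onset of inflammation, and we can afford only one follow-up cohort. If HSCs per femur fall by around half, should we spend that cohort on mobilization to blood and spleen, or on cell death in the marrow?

Before choosing, I want to see whether either process could remove half the pool in four hours. A femur holds on the order of a thousand of these cells and represents roughly a twentieth of the marrow, so halving means about ten thousand HSCs lost across the mouse. Blood normally contains only a tiny fraction of that number. LPS does mobilize stem cells, but substantial splenic accumulation generally develops over days, and this would require an enormous early flux.

Death looks strained too. The dose is about 1.5 mg/kg, strongly inflammatory but ordinarily sublethal, and I would not expect it to kill half of a largely quiescent population so quickly. Loss through division is slower still, because these cells need a day or more to complete a first cycle.

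Surface proteins, though, can change within minutes. Using CD201 avoids the inflammatory rise in Sca-1, but CD201 is EPCR, which ADAM17 cleaves, and inflammatory signals activate that protease. Surface c-Kit can fall as well. If the population sits only two or three times above its gate, a comparable drop in brightness would remove half the counted cells while all of them remained in the femur. Beads, blinding and fluorescence-minus-one controls cannot correct that, and identical gates would record it as depletion.

The first cohort can test this without extra animals. I would compare CD201 and c-Kit intensities and recount the lineage-negative CD48⁻ CD150⁺ cells with a generous c-Kit gate and no CD201 requirement. Preserved numbers with dimmer CD201 would support a change in phenotype, although that broader population is less pure.

I think marker loss, chiefly CD201 shedding, is more likely than either proposed explanation, while allowing that some real egress may occur. I would spend the follow-up cohort on neither, and instead request competitive transplantation of equal femur fractions of unsorted marrow collected at four hours, to learn whether the stem cells are still there.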